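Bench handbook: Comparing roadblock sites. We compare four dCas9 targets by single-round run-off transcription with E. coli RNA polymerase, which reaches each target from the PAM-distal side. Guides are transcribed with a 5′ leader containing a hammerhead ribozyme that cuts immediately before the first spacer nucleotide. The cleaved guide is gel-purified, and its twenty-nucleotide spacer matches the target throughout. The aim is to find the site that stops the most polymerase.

1. Use the purified guides as they are. A retained, unpaired 5′ leader can weaken a PAM-distal block, probably by helping the RNA peel from the DNA. These guides have lost their leaders, so nothing dangles.
2. Saturate each target with dCas9 and confirm binding, because empty templates also give run-off.
3. Use one chase time and GreB level throughout, since both affect passage.
4. Rank the sites by run-off fraction, normalized to lanes without dCas9. No tail control or redesign is needed, because every guide begins with a paired base.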